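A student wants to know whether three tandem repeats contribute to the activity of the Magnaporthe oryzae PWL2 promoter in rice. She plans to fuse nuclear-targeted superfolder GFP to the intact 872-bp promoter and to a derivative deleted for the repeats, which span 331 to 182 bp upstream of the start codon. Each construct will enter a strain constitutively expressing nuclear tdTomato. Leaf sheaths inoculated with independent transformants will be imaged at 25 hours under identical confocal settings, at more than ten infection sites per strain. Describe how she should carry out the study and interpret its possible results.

I'll follow the signal from the integrated DNA onward. Copy number and insertion site can shift expression severalfold, enough to mimic a deletion effect, and a separately integrated tdTomato cannot correct for that. Her independent transformants address this, particularly if she confirms intact, single-copy insertions.

Next comes transcription. The deletion brings upstream sequences 150 bp closer to the gene, so could spacing explain a change? It would take a strongly distance-dependent element outside the repeats. Fungal activating sequences generally tolerate such shifts, so I doubt spacing would explain a large loss.

Both constructs then make the same fast-maturing protein. Without the Pwl2 signal peptide, GFP stays in the fungus and collects in nuclei, with similar fractions degraded or left in the cytoplasm. Growth and nuclear division dilute it equally at matched stages. Stage does matter, because PWL2 is induced around penetration, and an appressorium that has not penetrated by 25 hours could be dark with either promoter. Bright-field and red images will identify those sites.

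I would go ahead. She should choose penetrated, stage-matched sites without viewing GFP, collect unsaturated z-stacks, outline nuclei using tdTomato, and compare background-subtracted green-to-red ratios across transformants. Consistently weaker GFP in the deletion strains, the outcome I expect, means the repeat region contributes to activity. Stronger GFP suggests repression, while no change means it is dispensable at this stage. An equal-length neutral replacement would be a useful follow-up for assigning an effect to the repeat sequence itself.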